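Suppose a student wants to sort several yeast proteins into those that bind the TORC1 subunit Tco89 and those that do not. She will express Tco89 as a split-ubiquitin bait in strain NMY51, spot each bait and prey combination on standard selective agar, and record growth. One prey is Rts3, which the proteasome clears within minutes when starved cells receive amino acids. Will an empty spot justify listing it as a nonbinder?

Normally an empty spot is scored as no interaction, but that would misclassify Rts3. This pair gives no signal on ordinary plates yet gives one with an MG-132 mixture, probably because the mixture stabilizes Rts3. Add 75 µM MG-132, 0.5% DMSO and 0.003% SDS to both selective and growth-control agar, and score after three days at 30°C. Include a negative control prey, plain plates and plates with only DMSO and SDS. Immunoblot both fusions to check that Rts3 rises. Classify the pair only after this retest.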